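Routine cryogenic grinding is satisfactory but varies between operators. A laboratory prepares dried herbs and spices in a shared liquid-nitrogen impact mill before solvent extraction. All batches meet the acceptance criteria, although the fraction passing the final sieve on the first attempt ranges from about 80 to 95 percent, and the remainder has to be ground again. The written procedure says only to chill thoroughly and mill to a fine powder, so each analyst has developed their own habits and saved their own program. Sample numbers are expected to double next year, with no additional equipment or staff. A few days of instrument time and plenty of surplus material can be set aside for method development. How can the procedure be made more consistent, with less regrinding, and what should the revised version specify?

Replace the personal programs with one locked, tested method, and standardize the loading too. First compare the analysts' settings and first-pass yields, since whoever regularly reaches 95 percent may already have your method.

Otherwise, assuming a solenoid-driven mill, start with 1 to 2 g per small vial, a 10 minute precool, and three 2 minute cycles at 10 cycles per second, with 2 minutes of cooling between them. Using one well-mixed lot, vary the load and rate (try 8, 10, 12 and 15) in a small factorial trial with duplicates, then adjust grinding time at the best combination. Settle the rate first because the fastest setting can give coarser powder, possibly by shortening the impactor's stroke, and extra time may not make up for it.

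Choose the shortest program that reliably passes at least 95 percent and tolerates small loading differences. Have several analysts confirm it on a leafy herb, a woody bark and an oily seed, checking extraction recovery too. Add a second program only if difficult materials need it.

The revised procedure should specify sample dryness, starting piece size, mass and maximum fill, vial and impactor, nitrogen level, all program settings, sieve size and sieving time, and cleaning. Require vials to reach room temperature before opening to prevent condensation, and any oversize to be reground and recombined to avoid bias.

Log first-pass yield to catch drift, and recheck the rate if the material, load or vial changes. For next year's workload, batch samples and precool the next vials during each run.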